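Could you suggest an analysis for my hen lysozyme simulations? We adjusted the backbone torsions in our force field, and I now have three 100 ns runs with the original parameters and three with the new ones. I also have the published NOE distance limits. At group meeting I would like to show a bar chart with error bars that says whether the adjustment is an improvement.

Merge each version's three runs before scoring, because NOEs are ensemble averages and separate scoring inflates violations. For windows this long, calculate R = [mean(d^−6)]^(−1/6) from each restraint's distances d across all frames. Average max(0, R − limit) over every restraint. Check the worst offenders for a misassigned residue, which could tilt your chart, and apply justified fixes to both versions.

Present this as a lysozyme result only. Replicate error bars omit protein-to-protein variation and any losses in other properties. Claiming improvement requires dozens of proteins, several metrics and a mixed-effects model, with version fixed and protein random.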